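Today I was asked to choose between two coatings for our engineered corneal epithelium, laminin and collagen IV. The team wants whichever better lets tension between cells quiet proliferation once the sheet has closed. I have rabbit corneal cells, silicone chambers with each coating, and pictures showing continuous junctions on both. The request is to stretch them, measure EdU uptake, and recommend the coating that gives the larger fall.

Before ranking anything, I need to think about where the force goes. It passes through matrix attachments, where it can activate focal adhesion kinase (FAK) and encourage division, even in a closed sheet with few visible adhesions. A coating could show no fall simply because FAK offsets a perfectly good junctional response.

For each coating, then, I want stretched and resting sheets with FAK blocked from two hours beforehand until fixation. I'll titrate PF-573228 from 10 µM, watching attachment and baseline labeling. Vehicle pairs will show the net response. Control and α-catenin knockdown pairs, both kept in inhibitor, will tell me whether any uncovered fall needs junctions.

Stretch will be 20% for six hours plus two in 10 µM EdU. With four independent preparations, I can compare log R, where R is the labeled fraction under stretch over that at rest. I'll credit junctions only with a fall that α-catenin depletion removes.

The basis for this is thin, and other groups' findings are inconsistent. My first check is therefore whether stretch elevates basal FAK phospho-Tyr925 on each coating, and whether the drug holds it down.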